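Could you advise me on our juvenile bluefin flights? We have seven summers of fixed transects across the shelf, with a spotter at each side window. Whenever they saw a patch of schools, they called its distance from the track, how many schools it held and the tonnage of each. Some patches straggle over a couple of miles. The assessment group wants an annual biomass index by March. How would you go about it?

Most people would begin by fitting a detection function with patch size as a covariate. Hold off, because your spotters may split straggling patches near the track and lump distant ones. That looks just like missing small, faraway patches, so the model would add tuna you already counted.

First plot total schools and total tonnage in equal-width distance bands, since regrouping preserves both. If they stay flat out to distance w, use a strip transect: divide each summer's tonnage within w by 2w times the distance searched. If they decline, narrow the strip or model detection of individual schools.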